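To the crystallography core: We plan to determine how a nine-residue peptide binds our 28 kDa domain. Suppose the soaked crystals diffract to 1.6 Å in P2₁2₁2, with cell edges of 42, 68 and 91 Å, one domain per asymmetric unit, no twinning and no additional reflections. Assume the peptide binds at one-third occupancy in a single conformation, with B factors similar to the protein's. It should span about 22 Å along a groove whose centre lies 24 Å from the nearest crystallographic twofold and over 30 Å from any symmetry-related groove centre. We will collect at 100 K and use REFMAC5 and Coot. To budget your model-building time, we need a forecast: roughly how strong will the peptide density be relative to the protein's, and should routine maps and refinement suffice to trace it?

With similar B factors, each peptide atom should contribute about one-third of the density of an equivalent protein atom. Initial maps may show somewhat less because the phases omit the peptide. Whether that is traceable depends on noise and on what else occupies the groove.

Symmetry could superimpose peptide copies, but the geometry argues against it. The peptide extends about 11 Å from its centre, leaving roughly 13 Å to the nearest twofold, and centres over 30 Å apart leave at least about 8 Å between the ends of neighbouring copies. Ordered alternation of filled and empty sites could require a larger cell, but there are no additional reflections, and twinning is excluded. The cell gives about 2.3 Å³ per dalton, entirely ordinary for one domain per asymmetric unit.

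The remaining difference from the fully occupied protein is that two-thirds of the grooves contain solvent instead. Ordered waters there could locally outweigh peptide atoms, and the bulk-solvent correction could flatten weak density. Neither is likely to erase a continuous chain in one conformation at 1.6 Å, where a well-refined protein model should provide excellent phases and low difference-map noise. Nothing stated suggests a large rearrangement between the bound and empty protein that would require specialist treatment.

The forecast is therefore peptide density about one-third as strong as the protein's, with routine maps and refinement in REFMAC5 and Coot probably sufficient to trace it. The backbone and larger side chains should be interpretable in difference maps and in 2mFo−DFc maps contoured below the customary 1σ, with peptide occupancy then refined as one group. Confidence is high for the relative strength and reasonably good for a complete trace. An ordinary building allocation of a day or two is appropriate, with automatic water placement kept out of the groove until the peptide is built.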